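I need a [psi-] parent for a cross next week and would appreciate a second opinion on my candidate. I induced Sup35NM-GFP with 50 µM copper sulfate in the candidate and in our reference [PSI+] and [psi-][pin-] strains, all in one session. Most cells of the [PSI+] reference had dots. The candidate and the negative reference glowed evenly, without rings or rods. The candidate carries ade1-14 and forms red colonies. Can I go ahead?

Yes, score it as [psi-] and set up the cross. An even glow is misleading when the reporter is Sup35NM-mCherry, which often misses existing aggregates, probably because its breakdown products stay soluble and fluorescent. You used the GFP fusion, and it revealed aggregates in a known positive under the same conditions, so the ordinary interpretation holds. The red colonies independently agree, since [PSI+] would suppress ade1-14 and make them white or pink. Record the fraction of cells with dots for all three strains, and mate the clone you tested.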